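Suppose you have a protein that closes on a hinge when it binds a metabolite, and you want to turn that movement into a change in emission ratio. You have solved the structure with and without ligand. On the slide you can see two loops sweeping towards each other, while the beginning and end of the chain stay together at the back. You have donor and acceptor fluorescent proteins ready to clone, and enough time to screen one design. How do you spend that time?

Put the fluorescent proteins on the termini, and screen circular permutants there. That can give you more hits than the loops, however impressive their movement looks.

There are two likely reasons. First, a fluorescent protein is a whole folded domain. Insert two, and your binder may no longer fold or close, even if small dyes worked at those sites. Second, FRET senses angle. In E = 1/[1 + (r/R0)^6], r is the separation, but R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. A tightly tethered pair can respond just by rotating. Circular permutation changes where each fluorescent protein is attached, letting you sample different orientations.

So begin by building donor, linker, intact binder, linker, acceptor, with exchangeable fluorophore cassettes. Cross all your native and permuted donors and acceptors. Five of each makes 25, and you should test them all, because there is no dependable rule for picking winners.

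Next, record full spectra at low and high ligand. You want one peak to rise while the other falls, reproducibly. Either direction counts, since closure can lower FRET. Reject big intensity changes that lack this pattern.

Take your hits and vary each linker independently over three, five and seven residues. Rigid polyproline can wait. Then confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).

Now titrate the purified sensor with ligand, competitors and mixtures. Fusion can change selectivity, and a response in living cells does not prove specificity. Finally, recalibrate in the compartment where you will use it, because affinity and signal may both weaken.

Remember that the direct evidence for this preference is slim, and neither explanation is proven. Your screen is the test. If it fails, or your protein needs its termini, try exposed loops away from the pocket.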